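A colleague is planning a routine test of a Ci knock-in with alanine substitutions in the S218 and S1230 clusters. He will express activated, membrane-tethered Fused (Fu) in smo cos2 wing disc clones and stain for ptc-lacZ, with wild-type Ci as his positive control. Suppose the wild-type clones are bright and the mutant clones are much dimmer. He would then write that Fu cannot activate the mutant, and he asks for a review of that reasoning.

Most people would start with these clones, because removing Cos2 does strengthen the signal from wild-type Ci with activated Fu. But the bright control cannot justify his sentence. In this background, variants missing Fu sites can stay unchanged or lose activity while remaining responsive when Cos2 is present. Stimulation without Cos2 depends on the very two clusters he has altered, taken together. Cos2 may help Fu use the remaining sites, although that is only a proposed explanation.

I would ask for these revisions.

He should first record which of S218, S286/T294, S1230 and S1382 remain intact. His double mutant cannot show that either cluster is required alone, so that claim would need separate point mutants.

The essential addition is two more clone genotypes for both alleles. Plain cos2 clones without added Fu give each protein its own baseline, without which a dim clone could represent a rise, a fall or no change. Clones mutant for smo alone and expressing activated Fu test the response with Cos2 present. Each knock-in should be the only Ci source, with ptc-lacZ normalized to control anterior-posterior borders from the same experiment. Staining full-length Ci will separate low abundance from low activity.

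He should also compare the mutant's border in normal discs and in fu^(mH63) discs, which lack Fu kinase activity. At the normal border, Fu activates even variants missing several sites. Since the border can conceal partial defects, he still needs the clones.

If he finds a decrease and wants to build on it, he should compare smo cos2 clones with and without activated Fu, checking that wild type rises. A persistent fall calls for kinase-dead Fu. A similar fall would point to excess protein, and no fall to kinase activity.

He should withhold the sentence for now. If only wild type exceeds its own baseline, he should base his verdict on the Cos2-containing clones and the border.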